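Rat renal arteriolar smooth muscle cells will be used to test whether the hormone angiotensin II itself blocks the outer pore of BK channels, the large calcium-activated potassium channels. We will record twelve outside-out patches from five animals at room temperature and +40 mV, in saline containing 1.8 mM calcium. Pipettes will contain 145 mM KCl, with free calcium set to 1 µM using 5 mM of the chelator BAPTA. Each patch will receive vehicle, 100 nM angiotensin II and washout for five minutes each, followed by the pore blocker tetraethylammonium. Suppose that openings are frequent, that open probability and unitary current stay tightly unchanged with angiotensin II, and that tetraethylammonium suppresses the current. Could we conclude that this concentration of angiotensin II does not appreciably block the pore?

A pore blocker has to show itself in one of the quantities we are measuring. If it binds and leaves faster than the recording can resolve, the apparent unitary current falls. If it stays longer, it introduces closures and lowers open probability. A blocker that needs an open channel could be missed if openings were rare, but ours are frequent.

Could five minutes be too short? Even with a modest association rate of a million per molar per second, 100 nM peptide would bind about once every ten seconds, giving some thirty time constants of exposure. Delivery also looks sound, because the outer face of the channel meets the bath, and suppression by tetraethylammonium shows that our solutions reach it. Angiotensin II is water soluble, and an excised patch has far too little peptidase to deplete the bath.

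Voltage deserves a thought, since holding at +40 mV pushes positively charged blockers out of the outer pore. Angiotensin II is nearly neutral at physiological pH, though. Even if its arginine entered a fifth of the way into the field, moving from a resting potential of −40 mV to +40 mV would cost 16 millielectronvolts against a thermal energy of about 25, weakening binding less than twofold. That would not hide substantial block in tight measurements from twelve patches and five animals.

Finally, excision and 5 mM BAPTA remove most of the calcium and kinase signalling through which angiotensin receptors regulate BK channels. That would matter for a claim about the hormone's action in intact cells, but physical occlusion needs none of that machinery. Losing it actually helps us, because receptor-driven activation is then very unlikely to cancel out a block.

Yes, we could conclude with good confidence that 100 nM angiotensin II does not appreciably block the outer pore under these conditions, and the recordings should go ahead as planned.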